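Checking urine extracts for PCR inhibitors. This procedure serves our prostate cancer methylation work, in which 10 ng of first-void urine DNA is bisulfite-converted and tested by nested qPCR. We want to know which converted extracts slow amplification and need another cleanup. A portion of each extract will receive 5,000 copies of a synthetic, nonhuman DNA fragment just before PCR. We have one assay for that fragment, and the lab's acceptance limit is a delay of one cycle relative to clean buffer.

Use the one assay for the added fragment, and judge each extract by its delay against buffer.

A second assay matters when scoring a patient's CpG island in low-input urine DNA, because assays on different regions and strands often detect different men. This check measures an identical, plentiful fragment added after conversion. Every well receives the whole target, and neither the patient's methylation nor the completeness of conversion determines its signal.

1. Prepare one master mix containing enough fragment for 5,000 copies per reaction. A shared mix gives every well the same starting amount.

2. Add each converted extract to duplicate wells, at the volume fraction used in the patient test. Inhibition depends on concentration, so a more dilute sample would understate it.

3. Add the same volume of clean elution buffer to three reference wells. These show how the fragment amplifies without anything carried over from urine or conversion.

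4. Include the usual no-template well, prepared without the fragment. It reveals contamination of the reagents.

5. Run extracts and references on the same plate, with one fluorescence threshold. This keeps differences between runs out of the comparison.

6. Calculate the delay as the mean Cq of the extract minus the mean Cq of the buffer wells. Because the starting copy number is equal, a later signal indicates inhibition. Count failure to amplify as exceeding the limit when the references amplify normally.

7. Record the delay against the sample number, so that the person running the methylation test knows which tubes are ready. Send extracts delayed by more than one cycle for another cleanup, and release those delayed by one cycle or less.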